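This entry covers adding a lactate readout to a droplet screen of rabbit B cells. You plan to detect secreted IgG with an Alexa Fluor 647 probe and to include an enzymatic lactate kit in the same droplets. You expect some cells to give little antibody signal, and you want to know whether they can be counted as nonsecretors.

A faded probe cannot report secretion. Alexa Fluor 647 fades around many mouse splenic B cells when MAK064 lactate reagents are present, so check rabbit cells too.

Compare cells with kit, cells alone, and kit plus lactate without cells. If the last fades, change dye or kit and retest on cells. If only the first does, flag droplets whose overall percentage intensity loss exceeds the median plus three standard deviations for cells alone. Keep their lactate, since exclusion can bias it low. Label their IgG unmeasurable, and count nonsecretors in a parallel kit-free run.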